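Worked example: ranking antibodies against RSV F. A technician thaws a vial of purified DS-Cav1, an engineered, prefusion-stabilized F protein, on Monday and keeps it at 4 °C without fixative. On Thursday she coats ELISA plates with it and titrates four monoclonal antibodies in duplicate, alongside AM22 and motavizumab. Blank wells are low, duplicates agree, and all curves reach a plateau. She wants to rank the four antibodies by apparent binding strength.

Three days of refrigeration would matter if the antigen were unfixed RSV A2 particles, whose F spontaneously refolds and loses nearly all its prefusion signal in that time. Here the antigen is an engineered, stabilized protein, which should not follow that timescale. The AM22 curve also shows that prefusion F is present, so no fixation or replacement is needed.

Analyze the plates as usual. Subtract the blank, fit a four-parameter logistic curve to each titration, and rank the antibodies by their half-maximal binding concentrations. A lower value indicates stronger apparent binding.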